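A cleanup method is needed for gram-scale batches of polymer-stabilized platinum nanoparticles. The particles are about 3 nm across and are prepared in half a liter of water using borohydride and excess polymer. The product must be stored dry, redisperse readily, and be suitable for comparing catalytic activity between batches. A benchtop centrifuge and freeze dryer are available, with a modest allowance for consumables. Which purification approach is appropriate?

Use dialysis followed by freeze drying. Dialysis removes the borate and chloride that distort powder mass and catalytic activity, whereas a benchtop centrifuge won't pellet 3 nm particles from water.

Once hydrogen evolution stops, divide the batch among rinsed 10 to 14 kDa regenerated cellulose tubes, leaving room for swelling. Stir in 10 L of deionized water, changing it twice daily for about three days. Use the same endpoint for every batch, such as a bath conductivity below 5 µS/cm after an overnight soak. Freeze in shallow layers, dry for two to three days, and store over desiccant. Trial a small portion first to confirm redispersion.

Most excess polymer will remain, which protects the particles during drying, so keep its grade and ratio constant. If it suppresses activity, wash in centrifugal filters with a cutoff that passes the polymer, typically 50 to 100 kDa, watching for brown filtrate that signals platinum loss. Tangential flow filtration is faster but only pays for frequent batches. Acetone precipitation can concentrate the product, but it uses liters of solvent and carries salts down too.

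Measure each batch's platinum by ICP after aqua regia digestion and compare activity per mass of platinum, since TGA counts leftover salts as metal. Keep the dry powder away from flammable vapors, which it can ignite.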